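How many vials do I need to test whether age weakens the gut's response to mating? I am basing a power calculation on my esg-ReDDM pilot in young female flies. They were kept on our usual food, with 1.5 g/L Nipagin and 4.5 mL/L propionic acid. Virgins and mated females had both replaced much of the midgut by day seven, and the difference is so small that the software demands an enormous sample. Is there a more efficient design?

Replacement records everything that drove stem cells during the week, including mating and microbial stress. Mated females produce larvae that churn their food. Virgins do not, which is probably why their vials can become slimy on your recipe. Their renewal then climbs, and the mating difference can shrink or even reverse.

Full turnover normally takes about four weeks, so your virgins look stressed. A larger sample would only measure the biased difference more precisely. Repair the pilot first.

1. Keep virgins at your planned density, temperature and transfer interval, including both ages. Check every day for a shiny or mucous coating.
2. If you find one, raise Nipagin from 1.5 to about 3 g/L for every group, keeping solvent equal. Confirm that the food stays clean and that the flies survive and lay normally.
3. Flip all groups onto fresh food every one or two days, and sooner if the coating returns.
4. Log each surface at each flip. Commit beforehand to dropping slimy vials, and report how many each group loses.
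5. Run virgin and mated flies under both your original and revised conditions. Score lineage replacement and phospho-histone H3 at fixed times after mating.
6. Examine absolute values as well as the mated/virgin ratio. Falling virgin values with an emerging difference point to husbandry. If both groups stay low, check mating success, timing and whether the strain responds.
7. Calculate power from the variation between clean vials and the smallest age-related change in the ratio that matters to you.

The slime problem and the higher dose are known from laboratory practice, without identified microbes or a controlled dose comparison, so step 5 is your local test. Skip extra preservative if surfaces stay clean and virgin renewal is low. If your ageing question involves the microbiota, frequent flips alone may be preferable, although both measures alter it.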